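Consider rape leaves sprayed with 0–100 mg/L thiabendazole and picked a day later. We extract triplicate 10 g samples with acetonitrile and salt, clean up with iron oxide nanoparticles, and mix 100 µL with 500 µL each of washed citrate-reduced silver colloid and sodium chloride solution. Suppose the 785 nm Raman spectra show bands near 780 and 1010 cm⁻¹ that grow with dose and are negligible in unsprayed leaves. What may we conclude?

Let's follow the thiabendazole from the sprayer. Some runs off, some dries on the wax and some enters the leaf. It is fairly stable, so after a day we expect much of the deposit to remain as the parent compound. Extracting whole tissue collects both surface and internal residue, and at the mildly acidic pH of leaf material it is mostly neutral and partitions well into salted-out acetonitrile. A little stays in the pulp and water, and some may leave on the iron oxide. It is then diluted elevenfold and binds to silver through its nitrogen and sulfur sites, while salt aggregates the particles to give enhancement.

Could losses along that route mislead us? Incomplete recovery, competition from leaf compounds and saturation of the silver could all shrink the signal or bend the dose curve. That matters for an absolute concentration, but it would not create these bands, and enough evidently survives to be seen.

Could the colloid supply the bands instead? Residual citrate does give Raman features, including some near this region. However, the unsprayed extracts meet the same silver, salt and acetonitrile, and show almost nothing at these positions. The background would have to rise with dose at precisely two characteristic thiabendazole frequencies, which is implausible, especially as chloride and adsorbing analyte tend to displace citrate. The same blank argues against native leaf compounds, and acetonitrile's nearby band lies around 920 cm⁻¹.

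We may conclude that the method detects thiabendazole residue in or on rape leaves a day after spraying, and that the 780 and 1010 cm⁻¹ signals increase with the applied dose. Spray concentration is not leaf concentration, so reporting mg/kg or a detection limit would need calibration with spiked blank leaves carried through the whole procedure.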